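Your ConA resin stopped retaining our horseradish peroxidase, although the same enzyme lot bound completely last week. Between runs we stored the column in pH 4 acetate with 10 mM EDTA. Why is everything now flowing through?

The storage buffer has most likely stripped out the manganese and calcium that ConA needs to bind sugars. Low pH loosens both ions, and EDTA captures them.

Wash out the EDTA with ten column volumes of 0.1 M acetate, 0.5 M NaCl, pH 6. Then apply the same buffer containing 1 to 5 mM each of MnCl2 and CaCl2, and leave it overnight at 4°C. Avoid phosphate, which precipitates the metals.

Re-equilibrate in binding buffer with 1 mM of each metal and test a little HRP, following it at 403 nm. It should bind, then elute with 0.2 M methyl mannoside. If it still flows through, replace the resin, as the lectin may be irreversibly damaged.

For storage, use the pH 6 buffer with both metals and 20% ethanol at 4°C.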